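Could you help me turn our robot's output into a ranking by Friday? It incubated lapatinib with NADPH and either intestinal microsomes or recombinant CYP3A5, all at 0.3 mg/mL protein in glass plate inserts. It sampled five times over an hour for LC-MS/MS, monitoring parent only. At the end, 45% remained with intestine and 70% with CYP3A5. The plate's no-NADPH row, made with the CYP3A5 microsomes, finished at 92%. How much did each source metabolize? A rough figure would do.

For Friday, report the intestinal result as "45% of parent recovered; fraction metabolized undetermined." CYP3A5 has its own control, so its NADPH-dependent depletion is 22%, provided that clearly exceeds replicate scatter.

I would give no ranking or rough intestinal figure. Non-metabolic loss of a hydrophobic drug can differ between preparations by tens of percentage points, even in glass at matched protein. Your intestinal wells might have fallen to 45% without any NADPH. Evidence on how often this happens is limited, so let the next plate decide:

1. Give each source replicate rows with and without NADPH. Add microsome-free wells, and non-expressing host microsomes with NADPH.
2. Check time-zero concentrations against the amount dispensed. Minimize contact with plastic tips and extract every well identically.
3. For each source and time, calculate 100 × (parent without NADPH − parent with NADPH) / starting parent. Call differences within scatter unresolved.
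4. Add metabolite transitions, calibrated with authentic standards. Rely on background-corrected products if background loss or scatter rivals depletion, and compare rates only while products rise linearly.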